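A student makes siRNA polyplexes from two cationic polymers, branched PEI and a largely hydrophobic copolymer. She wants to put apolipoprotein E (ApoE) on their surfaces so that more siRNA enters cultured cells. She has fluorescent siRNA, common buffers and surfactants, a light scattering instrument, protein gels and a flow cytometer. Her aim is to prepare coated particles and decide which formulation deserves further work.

**Should she borrow the coating procedure used for solid nanoparticles?**

No. That procedure anchors ApoE with a layer of polysorbate 80, which can reduce polyplex uptake to that of free siRNA. The failure is easily missed, because size and charge in buffer remain plausible and more ApoE binds. Lowering the surfactant concentration is no dependable fix, since low levels can destabilize PEI polyplexes. Disassembly in culture medium might explain the lost uptake, but that is unproven.

**How should she prepare and assess the particles?**

She should add the protein with no surfactant present. Polymer mass in pg equals pmol siRNA × nucleotides per duplex × N/P ratio × mass per protonatable unit. For PEI, she uses 43 g/mol and starts near N/P 7. She adds polymer to siRNA in 10 mM HEPES, pH 7.2, waits 30 minutes, and then incubates with 12.5 µg/mL ApoE for one hour at room temperature. That concentration is a starting value to titrate against uptake.

Each well of a 24-well plate receives 50 pmol labelled siRNA in serum-free medium for 24 hours, with volume-matched uncoated polyplexes and free siRNA as controls. She adds trypan blue before cytometry so that particles stuck outside cells do not count. To assess binding, she pellets a separate batch twice at 12,500 g for 10 minutes and runs SDS-PAGE beside an ApoE standard.

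**What should she expect, and what decides the choice?**

Uptake and knockdown decide it. PEI will probably gain little, perhaps with no visible ApoE band or useful silencing. A hydrophobic polymer can retain more protein and gain half again or more in uptake, with a smaller improvement in knockdown. These expectations rest on few materials, so her own cell measurements take priority. Before crediting a receptor, she should see whether a competitor such as receptor-associated protein removes the gain.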